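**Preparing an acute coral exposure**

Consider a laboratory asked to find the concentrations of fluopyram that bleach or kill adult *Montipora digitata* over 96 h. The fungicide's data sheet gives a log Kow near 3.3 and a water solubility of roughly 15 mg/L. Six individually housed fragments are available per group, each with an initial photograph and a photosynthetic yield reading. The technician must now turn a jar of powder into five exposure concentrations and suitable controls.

Compounds of this solubility are best delivered from saturated seawater. Keep surplus powder stirring in a glass vessel of seawater at exposure temperature for 48 h or longer. Rest the mixture for at least one hour, withdraw the central 80% by glass pipette without collecting solids, and dilute according to a pilot. Change solutions after two days, or sooner if analysis shows more than 20% loss. Where 100 × measured/nominal is outside 80–120%, express results as mean measured concentrations.

A concentrate in dimethylformamide (DMF) is quicker, but introduces stress that routine controls overlook. This coral can expel its mesenterial filaments, which are digestive structures, at less than the conventional allowance of 100 µL/L. Mortality, tissue loss, bleaching and yield may give no warning even at fifteenfold that allowance.

Where DMF is indispensable, hold it constant at about 6 µL/L or below. Examine both seawater and solvent controls under a stereomicroscope for expelled filaments and deeply retracted polyps. An excess in the solvent group calls for less DMF and makes the results potentially confounded. Always make this check, because evidence is limited and no safe dose is established.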